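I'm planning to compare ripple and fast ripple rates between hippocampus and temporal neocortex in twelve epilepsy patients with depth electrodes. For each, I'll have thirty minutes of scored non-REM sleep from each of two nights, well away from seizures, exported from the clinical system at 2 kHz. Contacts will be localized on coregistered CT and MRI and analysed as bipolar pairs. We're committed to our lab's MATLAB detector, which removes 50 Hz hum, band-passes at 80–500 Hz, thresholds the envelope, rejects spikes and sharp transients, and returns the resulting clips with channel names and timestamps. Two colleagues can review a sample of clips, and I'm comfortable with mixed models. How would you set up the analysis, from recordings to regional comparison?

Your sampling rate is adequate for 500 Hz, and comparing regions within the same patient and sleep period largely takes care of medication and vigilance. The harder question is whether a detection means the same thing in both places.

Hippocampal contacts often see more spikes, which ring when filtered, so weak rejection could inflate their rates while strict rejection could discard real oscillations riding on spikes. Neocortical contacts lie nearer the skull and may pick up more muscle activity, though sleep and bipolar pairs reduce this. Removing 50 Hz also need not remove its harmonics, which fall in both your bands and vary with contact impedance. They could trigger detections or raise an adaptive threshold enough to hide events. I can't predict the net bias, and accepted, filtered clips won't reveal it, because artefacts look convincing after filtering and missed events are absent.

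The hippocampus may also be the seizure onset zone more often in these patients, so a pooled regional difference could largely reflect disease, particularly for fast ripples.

Frequency labels must also mean the same thing in both places. What would the detector do with a real oscillation just outside its band? A few large cycles at 70 Hz carry energy above 80 Hz and contain nothing sharp to reject. With the true peak filtered away, they could be counted as a ripple, inflating whichever region has more gamma. Only the original recordings can show how common that is.

I would detect as usual on grey matter pairs, then compute a time-frequency spectrum from the unfiltered export at every timestamp. Search for a distinct peak from about 60 Hz upwards, clear of the mains fundamental, and keep events below 80 Hz apart from ripples and fast ripples. Have your colleagues mark random raw stretches blind to estimate false and missed detections by region. Finally, report regional rate ratios for all three classes from negative binomial mixed models, adjusting for onset zone and night, with a log-duration offset and pairs nested within patients.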